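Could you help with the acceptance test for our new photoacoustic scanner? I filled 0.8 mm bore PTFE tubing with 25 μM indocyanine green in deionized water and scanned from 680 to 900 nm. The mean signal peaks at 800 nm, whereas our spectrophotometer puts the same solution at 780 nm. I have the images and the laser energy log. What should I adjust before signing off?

Most people would recheck pulse energies and then offset the wavelength axis. Hold off, because your scanner may be right. In water, this dye coats PTFE and apparently aggregates, producing about that much redshift and a relatively taller short-wavelength band. The figure rests on limited evidence, so test the explanation directly.

1. Make copper and nickel sulfate solutions with the dye's peak absorbance, and record all three cuvette spectra.
2. Image them together with a water blank, using identical tubing and comparable illumination.
3. View the tubes end on before averaging. If only the dye is hollow, that indicates adsorption. If the salts are hollow too, examine detector bandwidth and reconstruction.
4. Take background-subtracted means, S, covering both lumen and wall.
5. Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.

Base your spectral sign-off on nickel, since copper agrees automatically. If nickel matches its cuvette curve and the dye still differs, leave the wavelength settings alone and investigate the sample and tubing. Rescanning after a water flush may reveal dye left behind.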